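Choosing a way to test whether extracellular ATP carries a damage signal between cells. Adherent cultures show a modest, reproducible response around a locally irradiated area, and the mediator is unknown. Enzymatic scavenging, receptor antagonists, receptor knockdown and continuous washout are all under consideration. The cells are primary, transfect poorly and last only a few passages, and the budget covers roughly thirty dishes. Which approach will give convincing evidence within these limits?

I would use apyrase as the main test, backed by a receptor antagonist. Knockdown is a poor bet in these cells, and washout removes every soluble mediator, so it cannot identify ATP.

Run five conditions on five independent days, ideally across donors:

1. Sham irradiation with vehicle sets the baseline.
2. Irradiation with vehicle gives the full response.
3. Irradiation with apyrase, around 10 U/ml, tests for extracellular nucleotides.
4. Irradiation with heat-inactivated apyrase controls for the preparation.
5. Irradiation with a broad P2 antagonist, such as 100 µM suramin, tests the receiving end.

Add treatments 15 to 30 minutes beforehand and leave them in. Choose apyrase with a high ATPase to ADPase ratio only if you want ADP to persist; otherwise use a grade that clears both. Handle dishes gently, since medium changes release ATP, and use low serum if tolerated, because albumin binds suramin. If possible, keep dishes warm and still from irradiation to fixation, as carrying them may dilute messengers just above the cells and shrink an already modest response.

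Spend the remaining five dishes on unirradiated cells: each inhibitor alone, 10 and 100 µM ATP, and ATP with apyrase. Score blind, compare within days, and check that damage inside the irradiated area is unchanged.

Suppression by both inhibitors, plus mimicry by ATP, makes a good case, although apyrase also removes UTP. If only suramin works, suspect its off-target effects. If neither does, try washout next to ask whether the mediator is soluble at all.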